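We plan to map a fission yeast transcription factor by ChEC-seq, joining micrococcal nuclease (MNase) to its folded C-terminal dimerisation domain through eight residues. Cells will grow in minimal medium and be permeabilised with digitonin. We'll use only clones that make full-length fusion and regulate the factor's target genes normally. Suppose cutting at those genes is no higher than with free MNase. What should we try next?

A tag that cripples the factor is the obvious worry, but normal target regulation argues against that. I'd focus on the fact that you want to detect one event, binding, through a second, cutting. Whenever a signal needs an additional step, real positives that fail that step look empty. A bacterial surface protein, for instance, can make cells cohere yet fail a settling test, which also requires them to meet and form sinking clumps.

Your nuclease must touch DNA, and the dimerisation domain may hold it too far away. You could then dismiss occupied sites. In budding yeast, an eight-residue linker can abolish cleavage, probably through poor reach, and needn't sharpen cuts or reveal orientation.

In your species this is a suspicion, so build a version with about 33 residues, including 3×FLAG between factor and MNase, and run both together. If the linker is responsible, cuts should appear at known targets. For orientation, try tagging the end nearer DNA. Call sites and orientation about 30 seconds after adding calcium, and validate late, poor-motif peaks independently.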